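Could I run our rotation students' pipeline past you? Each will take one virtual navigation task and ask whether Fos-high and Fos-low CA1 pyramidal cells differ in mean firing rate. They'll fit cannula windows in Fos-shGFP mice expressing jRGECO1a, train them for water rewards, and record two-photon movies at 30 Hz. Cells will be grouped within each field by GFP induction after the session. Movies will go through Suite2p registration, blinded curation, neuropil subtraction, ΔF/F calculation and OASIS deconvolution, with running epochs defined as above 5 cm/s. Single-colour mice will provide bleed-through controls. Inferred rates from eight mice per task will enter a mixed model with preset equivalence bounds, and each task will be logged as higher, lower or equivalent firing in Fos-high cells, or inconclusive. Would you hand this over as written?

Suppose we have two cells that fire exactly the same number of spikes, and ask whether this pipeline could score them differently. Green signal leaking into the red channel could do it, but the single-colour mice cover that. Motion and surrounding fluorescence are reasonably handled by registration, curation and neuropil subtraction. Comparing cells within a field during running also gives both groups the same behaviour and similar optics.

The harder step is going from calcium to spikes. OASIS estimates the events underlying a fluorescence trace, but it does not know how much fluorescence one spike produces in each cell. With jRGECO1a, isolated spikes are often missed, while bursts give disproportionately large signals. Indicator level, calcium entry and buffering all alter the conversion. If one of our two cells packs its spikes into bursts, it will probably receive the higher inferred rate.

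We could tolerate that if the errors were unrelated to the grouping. So does GFP status predict signal per spike? Reasoning cannot settle that, but limited experimental evidence with this reporter indicates that induced CA1 cells give smaller transients for identical spikes, at least in slices. We would probably undercount Fos-high firing, so "equivalent" could mean higher and "lower" would be ambiguous.

Before anyone logs firing labels, we should run one slice calibration for all tasks. We patch and image neighbouring induced and non-induced cells from a few of our mice, trigger single spikes and bursts of three and five, and calculate the high-to-low ratio of integrated ΔF/F per spike. A ratio tightly around one removes this bias as a concern, leaving the usual caveat about bursting. If it is lower, we divide the in vivo ratio of integrated signals by it, so an illustrative 0.8 turns equal signals into 25% more spikes. If it varies with burst size, we report a range.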